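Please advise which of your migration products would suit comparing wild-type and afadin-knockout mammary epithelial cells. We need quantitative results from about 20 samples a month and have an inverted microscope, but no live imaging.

I recommend 24-well cell culture inserts with transparent PET membranes and 8 µm pores. They give quantitative endpoint counts using your existing microscope. Twenty samples in triplicate need 60 inserts a month, so allow about 96 including controls and optimisation.

1. Coat the undersides with 10 µg/ml collagen I or fibronectin to help the cells attach.
2. Seed 50,000 cells in 200 µl of medium with reduced serum and growth factors, and leave for about 12 hours with the same medium below. Freshly dissociated or sparse wild-type cells lack junctions, which could mask an effect of afadin loss.
3. Move the inserts into 600 to 750 µl of complete medium, including wells without attractant for each genotype.
4. Incubate for about 16 hours, adjusting after a pilot so that the faster line remains countable.
5. Swab the upper surface, fix, stain with 0.1% crystal violet and count five predetermined fields per insert.

Settling may not matter in your line, so pilot with and without it, keeping total starvation equal. Fix spare inserts at transfer to check for early crossing and for E-cadherin at wild-type cell borders.

Plate some of each suspension separately to check for differences in input, attachment and growth, and perform at least three independent experiments.

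If your main interest is collective movement, choose two-well silicone gap-closure inserts instead. Afadin links junctions to actin, so its loss may affect sheets differently from single cells. Grow the cells to confluence, lift the insert, and photograph the same marked positions at 0, 8 and 24 hours, measuring the open area in ImageJ. This also needs no live imaging, although it does not measure chemotaxis.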